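A microbiologist would naturally assume that J23101, a standard reference promoter in E. coli, runs steadily whatever is induced beside it. Yet the regulator LuxR, together with its inducer, can repress it by an unknown route, making promoters measured against it look too strong. A control can respond to a treatment without having any recognised connection to it.

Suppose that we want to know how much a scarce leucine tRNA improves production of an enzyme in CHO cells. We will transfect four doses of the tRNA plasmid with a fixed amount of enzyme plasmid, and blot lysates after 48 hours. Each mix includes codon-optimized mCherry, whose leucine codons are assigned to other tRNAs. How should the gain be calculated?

The handiest reference, mCherry, is made by the very process being altered, and any response in a denominator distorts the quotient. Like the bacterial promoter, it is neutral only on paper. Here, though, the suspected movement is upward, which would make a useful tRNA look feeble.

A scarce tRNA can boost an optimized reporter that nearly lacks its matching codon, as tRNA-Thr(UGU) does for GFP in human HEK293 cells. Decoding rules therefore cannot clear mCherry, and whether it responds in CHO cells needs testing. Divide the enzyme band by total lane protein, then by the same quantity at zero dose, and average independent transfections. Analyse mCherry identically as a second outcome, including a titration without the enzyme plasmid. Adopt it as a normalizer only if it stays flat across doses.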